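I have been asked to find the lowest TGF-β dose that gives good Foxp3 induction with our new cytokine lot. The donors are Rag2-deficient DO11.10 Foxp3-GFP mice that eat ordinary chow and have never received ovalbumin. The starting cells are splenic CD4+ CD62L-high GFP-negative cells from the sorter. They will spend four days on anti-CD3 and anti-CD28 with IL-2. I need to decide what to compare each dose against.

Could any Tregs I count on day four have been there from the start? That would be a real worry if I were sampling intestine. Even without ovalbumin, this strain can have a higher Foxp3+ percentage among gut CD4+ T cells than wild type, with essentially none in the thymus and very few in the spleen. Those cells depend partly on diet and look thymic by Helios, Neuropilin-1 and DNA demethylation. Labs differ on whether they see them, so for work in the animal I would check untreated mice for each tissue and diet.

My cells, though, are naive splenocytes sorted as GFP-negative. The sort removes existing Tregs, and the culture never meets the food or microbial antigens thought to drive the gut population. An ordinary titration will do.

I will check post-sort purity as usual, plate equal cell numbers, and run a twofold TGF-β series in triplicate beside wells with no added TGF-β. Then I will plot the GFP+ percentage and live cell yield, and choose the lowest dose on the plateau.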